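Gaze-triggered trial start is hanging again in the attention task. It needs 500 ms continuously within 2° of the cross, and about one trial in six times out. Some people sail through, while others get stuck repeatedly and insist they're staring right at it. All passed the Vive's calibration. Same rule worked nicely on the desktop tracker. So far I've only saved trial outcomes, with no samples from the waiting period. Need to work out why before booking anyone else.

My best bet is that a steady gaze offset puts some people near or beyond the edge of your window. Errors of 1 to 2° are common on the Vive even after calibration passes. Jitter or brief dropouts could also keep resetting your timer.

Run a few colleagues, ideally including someone who got stuck, logging gaze, validity and the reason for each reset during the wait. A tight cluster beside the cross means offset, so refit and recalibrate. A wide, centred cloud means jitter, so add a 50 ms median filter. For invalid samples, tolerate gaps up to 100 ms. If those who get stuck wear glasses, check for fog and fold the headset's rubber light-blocking flaps down when refitting, since frames can push them over the tracker's illuminators.

If your design allows, I'd then require 80% of samples within 3° over 500 ms, with recalibration after five seconds stuck. Keep the cross straight ahead, where tracking is best.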